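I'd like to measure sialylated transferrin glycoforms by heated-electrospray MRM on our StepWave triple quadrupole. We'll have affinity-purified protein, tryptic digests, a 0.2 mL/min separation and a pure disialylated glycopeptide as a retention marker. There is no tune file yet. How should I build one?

Interference from other serum proteins would worry most people, but purification deals with that.

Consider instead that weakly attached groups must survive a vigorous process, which may yield unintended yet plausible products. Maleimide dye, given long enough, labels a protein's amines as well as its cysteine, and the unwanted product still glows. Your source could shed sialic acids, making normal transferrin appear deficient.

For Fc glycopeptides, such losses can depend on desolvation temperature, gas flow and, secondarily, capillary voltage, with no response to the cone. For transferrin that's only a suspicion, so test it with your marker. Measure monosialylated area divided by mono- plus disialylated area at the marker's retention time. Vary the three settings together, beginning near 400 °C, 400 L/h and 3 kV, and take the lowest ratio with workable signal. Screen cone and offset too, since tryptic peptides may respond, but never read a flat ramp as zero fragmentation.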